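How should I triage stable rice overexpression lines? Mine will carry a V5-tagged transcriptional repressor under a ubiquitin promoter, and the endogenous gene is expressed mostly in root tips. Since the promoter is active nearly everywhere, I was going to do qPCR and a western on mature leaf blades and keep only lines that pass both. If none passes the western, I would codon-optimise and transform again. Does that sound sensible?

Let a pilot choose your tissue first. From one qPCR-positive line, blot equal total protein from root tips and leaf blades, with both tissues from untransformed rice and a V5-positive control.

An active promoter does not guarantee a band. In wheat, constitutively expressed PLATZ1-HA is made in expanded seedling leaves, but the proteasome helps keep it invisible on blots. It shows up unaided in apices and young stems, where its own gene operates. If those tissues degrade it less readily, root tips might do the same for your repressor, which makes them a reasonable place to look.

Where leaves have RNA but no band, prepare living protoplasts from that line's leaves, split them between 50 µM MG132 and DMSO alone, and blot at zero, two and four hours. An inhibitor-dependent band shows that the construct already makes protein. A good transient transfection won't tell you whether leaves are usable.

Screen everything at one stage in a tissue that passed, blades included, and put off retransforming until you have tried both root tips and the inhibitor.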